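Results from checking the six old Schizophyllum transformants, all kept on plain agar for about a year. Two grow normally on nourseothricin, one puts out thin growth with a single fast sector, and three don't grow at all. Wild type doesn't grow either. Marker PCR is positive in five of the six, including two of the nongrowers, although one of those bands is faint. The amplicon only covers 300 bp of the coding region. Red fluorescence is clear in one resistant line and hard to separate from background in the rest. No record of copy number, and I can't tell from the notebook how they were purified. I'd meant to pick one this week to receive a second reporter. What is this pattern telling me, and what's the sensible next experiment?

This looks like a mixture of marker loss and silencing. The PCR-negative line has probably lost the marker, provided its DNA amplifies. The two positive nongrowers could have silenced or truncated copies, which your 300 bp product can't distinguish. The faint band and fast sector suggest mixtures of transformed and untransformed cells, although the sector could also be reactivation.

I'd use the resistant, clearly red line, with the other resistant line as backup, and purify it first.

1. Preserve both now, then isolate five to ten hyphal tips from each on nourseothricin. Regenerated protoplasts are better if the tips give mixed results.

2. Compare fluorescence in young hyphae with wild type at identical settings, and amplify both complete cassettes, with a native gene and water as controls.

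3. Take a uniformly red subclone forward using a different marker, such as phleomycin resistance. In parallel, passage it three times without drug and retest. Use a different promoter for the second reporter if possible, since repeats can encourage silencing, and include an intron, which Schizophyllum often needs for expression.

Expect purification to take a week or two. If fluorescence keeps fading, make fresh transformants and screen for single copies by Southern blot or qPCR. I wouldn't spend more time on the other four.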